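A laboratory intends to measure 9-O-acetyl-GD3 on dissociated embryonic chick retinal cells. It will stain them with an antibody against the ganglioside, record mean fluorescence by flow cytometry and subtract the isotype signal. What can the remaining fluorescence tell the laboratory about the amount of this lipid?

Report the corrected fluorescence as antibody reactivity, and confirm the ganglioside separately in a lipid extract. The reasoning follows from how the signal forms.

1. Fluorescence records bound antibody, whatever holds it. Assume that contributions add, so F = L + P + B, where L is ganglioside binding, P is protein recognition and B is background.

2. Assume also that the isotype control estimates B. Subtraction leaves L + P.

3. Equating this with L requires P = 0. Yet such antibodies detect numerous proteins on human pre-B leukemia blots, probably through similar O-acetylated sugars. That does not establish P for intact chick cells, but it is reason to check before assuming zero.

4. One sum cannot determine two unknowns. Independent evidence must come from separated lipids, so try thin-layer immuno-overlay or mass spectrometry, avoiding alkali because it removes O-acetyl groups.

5. A positive extract establishes presence without supplying L/(L + P).

The laboratory should therefore base any claim of presence on the extract, and leave fluorescence unconverted to ganglioside amount.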